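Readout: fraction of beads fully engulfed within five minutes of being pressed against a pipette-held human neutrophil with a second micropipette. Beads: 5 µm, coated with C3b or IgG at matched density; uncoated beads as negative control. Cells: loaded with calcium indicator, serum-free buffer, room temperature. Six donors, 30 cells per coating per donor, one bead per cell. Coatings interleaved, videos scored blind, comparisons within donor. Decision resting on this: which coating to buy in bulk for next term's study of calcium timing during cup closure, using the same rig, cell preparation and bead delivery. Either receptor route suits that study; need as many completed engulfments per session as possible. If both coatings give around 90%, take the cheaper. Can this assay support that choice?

I need to know whether this assay will predict which coating gives more completed engulfments next term. The coatings differ in more than receptor identity. Resting neutrophils can bind C3b without readily ingesting it, and serum-free buffer supplies no factor I to convert it to iC3b. Room temperature and calcium buffering by the indicator could also slow one route more than the other. That would trouble me if I were ranking the pathways physiologically, but next term uses the same preparation and rig. Any such handicap is part of what I want to measure.

Pressing the bead onto the cell bypasses differences in capture, but delivery will also be the same. The five-minute limit penalises slow uptake, which is reasonable when I want completions per session.

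Could I be fooled more easily with one coating? An adherent C3b bead might pass for an internalised one, or a thin IgG cup might look closed too early. But a 5 µm bead is over half the cell's diameter, so attachment and engulfment should look very different on video. The exact instant of sealing is harder to see, but that should mainly affect events finishing near the cutoff, and visible closure on this rig is what the later study needs.

Interleaving covers cell ageing, comparisons within donor cover donor differences, and one bead per cell avoids carryover. Uncoated beads will show whether pressing alone triggers uptake.

With 180 cells per coating and success near 90%, I estimate a 95% margin on the difference of about six percentage points, wider if donors differ in their preference. I could miss a small advantage, but should see one that substantially changes session yield. A tie near the ceiling would simply mean both work well enough.

The assay can support the choice. I will run it as planned and buy the clear winner, or the cheaper coating if both are around 90%.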